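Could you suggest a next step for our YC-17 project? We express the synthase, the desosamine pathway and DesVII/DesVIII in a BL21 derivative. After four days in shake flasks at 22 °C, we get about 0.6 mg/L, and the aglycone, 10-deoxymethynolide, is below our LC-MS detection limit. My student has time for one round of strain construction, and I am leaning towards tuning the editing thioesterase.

Before committing, grow matched cultures with and without the sugar genes. Those genes can sharply depress polyketide production, so undetectable aglycone does not establish adequate sugar supply. Using molar concentrations, divide YC-17 plus residual aglycone by the aglycone in the strain lacking them.

If the answer is far under one, spend your round disabling rmlC, wecDE and vioAB where present, leaving rmlAB intact. Removing this competition for the sugar precursor can give over tenfold, against less than twofold from thioesterase tuning. Evidence across hosts is thin, so verify titre against the parent in triplicate.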